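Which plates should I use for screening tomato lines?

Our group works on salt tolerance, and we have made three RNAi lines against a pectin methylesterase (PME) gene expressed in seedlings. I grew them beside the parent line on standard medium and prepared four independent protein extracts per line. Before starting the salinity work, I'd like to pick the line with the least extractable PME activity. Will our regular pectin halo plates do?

Use your regular plates and compare the lines side by side. Salt would need to go into the gel if you were asking whether it stimulates existing PME, since that kind of regulation is lost when the enzyme enters extraction buffer. Your plants shared one medium, and RNAi lowers enzyme production, which an extract does reflect.

Keep protein amount and buffer volume constant, and put the parent and a boiled sample on every plate. Stain with ruthenium red after overnight incubation at 37°C, then choose the line with consistently the smallest halos relative to the parent.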